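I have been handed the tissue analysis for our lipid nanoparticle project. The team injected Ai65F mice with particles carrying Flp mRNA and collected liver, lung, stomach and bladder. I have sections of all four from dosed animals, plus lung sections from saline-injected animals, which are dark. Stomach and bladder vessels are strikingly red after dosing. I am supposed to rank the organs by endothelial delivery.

Ranking by redness assumes that every red cell received Flp. But Ai65F can make tdTomato unaided in vessels of the gut, bladder and trachea, so my two apparent winners are probably showing background. The saline lungs cannot reassure me, since lung can be clean while those organs are labeled. Anti-DsRed would only confirm that the protein exists.

I therefore need all four organs from undosed Ai65F mice with the same reporter copy number, stained and imaged identically. The evidence for this pattern is only qualitative, so I must measure our own baseline. For each organ, I will divide red endothelial cells by all endothelial cells and compare dosed with undosed animals. Only a clear excess counts as delivery. Where both groups are heavily labeled, I will leave the organ unranked until we have an independent readout.

Dark cells need care too, since they might receive mRNA yet make too little Flp to recombine, and this could vary between tissues. I will request in situ hybridization for the cargo soon after dosing before calling any organ unreached.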